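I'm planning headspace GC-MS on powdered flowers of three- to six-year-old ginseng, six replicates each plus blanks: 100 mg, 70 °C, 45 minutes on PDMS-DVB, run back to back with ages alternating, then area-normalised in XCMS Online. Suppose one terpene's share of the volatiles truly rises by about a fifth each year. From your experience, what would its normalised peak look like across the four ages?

I have no bench experience to draw on, but I can work through what the measurement should do. A rise of a fifth each year compounds to 1, 1.2, 1.44 and 1.73, so I am looking for about a 70% increase overall.

My first concern is drift. Twenty-four samples plus blanks will take a day or more, during which the fibre may age and detector response may wander. Normalisation cancels any change common to all compounds, though, and alternating the ages spreads compound-specific drift across the groups. Even a 20% drift over the sequence amounts to only about 1% between neighbouring runs, against a 20% step between ages. It would add some scatter, but could hardly create or erase this trend.

I also wonder about competition on the fibre, since PDMS-DVB has limited adsorption sites and 45 minutes is a fairly long exposure. A dominant terpene could approach saturation and have its rise compressed. To flatten the trend, however, uptake would have to become almost independent of its headspace share, and competing compounds generally still gain fibre share as their proportion rises. With the same mass, temperature and matrix throughout, I would expect mild compression at most. A constant extraction preference changes the apparent percentage while roughly preserving the fold change. Normalisation itself costs nothing here, because your supposition is already about share.

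So I expect the normalised peak to climb steadily with age, at roughly 1 : 1.2 : 1.4 : 1.7. A peak making up 5% at three years would read about 6%, 7.2% and 8.6% at four, five and six. If replicates vary by roughly 10–20%, neighbouring ages will overlap, but with six per age the overall trend and the difference between three and six years should be clear.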